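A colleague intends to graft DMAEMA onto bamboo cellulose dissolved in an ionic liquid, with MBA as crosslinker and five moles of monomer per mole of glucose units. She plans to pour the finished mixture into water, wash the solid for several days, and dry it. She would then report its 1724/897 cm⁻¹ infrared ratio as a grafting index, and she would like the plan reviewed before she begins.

The plan needs one preliminary check. When this chemistry is run in DMAc/LiCl at the same feed ratio, PDMAEMA forms microgel particles of its own. They survive prolonged water washing and raise the band ratio roughly ten- to twentyfold. An ionic liquid may behave differently, so she should find out before trusting a direct reading.

She can divide a few millilitres of mixture in two and precipitate one half as planned. The other half should be diluted with a solvent that keeps her cellulose dissolved, centrifuged and filtered before any water is added. The DMAc/LiCl conditions are a starting point: fivefold dilution, 1,448 × g for 10 minutes, and a 10–16 µm sinter. A more viscous liquid may need a longer spin. Both solids must be washed and dried alike, and neither spectrum will by itself prove bonding.

If the ratios agree and dark-field microscopy shows a particle-free filtrate, she can keep her original workup. If the filtered half reads far lower, she should separate every batch and also report any pellet that shows cellulose bands.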